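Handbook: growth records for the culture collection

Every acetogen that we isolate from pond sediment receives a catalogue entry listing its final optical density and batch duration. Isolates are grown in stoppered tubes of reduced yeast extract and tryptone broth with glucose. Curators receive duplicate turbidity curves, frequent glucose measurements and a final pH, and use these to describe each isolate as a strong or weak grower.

1. **Calculate glucose consumed per hour between samples.** A lasting constant rate with glucose left suggests a limitation besides carbon. Good duplicates and eventual sugar exhaustion cannot exclude this, since metal-starved cells continue fermenting.
2. **Test iron before attributing that pattern to acid.** Divide one starter between tubes with and without 20 µM iron(II), or 8 mg/L ammonium iron(II) sulfate hexahydrate. Rich broth can be deficient: in the similar medium YTF, *Clostridium ljungdahlii* needs about double the time to make under two-thirds of its iron-supplemented biomass.
3. **Repeat any response with iron(II) chloride.** An equal benefit at equal iron excludes ammonium and sulfate as the cause.
4. **Titrate each responsive isolate, starting with 0, 5, 10 and 20 µM.** The suggested dose comes from a single strain, and yours may differ.
5. **If iron fails, try other nutrients singly, then examine pH and product inhibition.** The curve's shape alone cannot name the cause.
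6. **Catalogue values from cultures whose consumption quickens until glucose is spent, and record the supplement.** Otherwise, the label "weak grower" may describe only our broth.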